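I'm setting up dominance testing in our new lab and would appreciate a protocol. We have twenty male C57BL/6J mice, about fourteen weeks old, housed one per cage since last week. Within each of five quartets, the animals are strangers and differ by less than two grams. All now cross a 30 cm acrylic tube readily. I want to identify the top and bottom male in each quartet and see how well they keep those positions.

Most people would begin daily tournaments and trust winner and loser effects to lock in the order. That expectation is borrowed from cagemates, who already have relationships. With your strangers, expect the rank curves to be crossing still at the end of the week.

Give them territorial experience first. Under dim red light, place each male in every rival's home cage for 30 to 60 minutes, spreading a quartet's twelve intrusions across roughly six days. Maintain individual housing throughout.

For each pairing, calculate A/(A+B) from the two opponents' seconds of defense, including escape, avoidance, curling and upright fending. The higher a male's value, the lower he is likely to finish. This predicts position better than raw seconds, attacks or weight.

Next, hold at least a week of daily double round robins, reversing the order the second time through. Name a top and bottom only after four consecutive round robins agree. The top should be steadiest, while the bottom may still move.

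Experience elsewhere is mixed, so plot Elo ratings and test whether your winners repeat beyond the 50 percent that chance provides.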